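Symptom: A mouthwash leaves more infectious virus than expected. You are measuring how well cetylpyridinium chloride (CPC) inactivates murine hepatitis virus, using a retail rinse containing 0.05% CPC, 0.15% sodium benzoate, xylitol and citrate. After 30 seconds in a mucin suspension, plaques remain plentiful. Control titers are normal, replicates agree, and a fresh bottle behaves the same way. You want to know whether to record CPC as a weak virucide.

**Likely cause:** The preservative may be suppressing the CPC. Benzoate can leave roughly a hundred times more virus surviving than CPC would alone. It probably associates with the cationic surfactant and favors micelles, depleting the free form. Every bottle has the same recipe, so repeating the assay repeats the bias.

**Remedy:**

1. Read the entire ingredient list, flagging aromatic or hydrophobic anions. Put them on a molar basis with mM = 10,000 × percent (w/v) / molecular weight. Here sodium benzoate (144 g/mol) is about 10 mM and CPC (340 g/mol) about 1.5 mM. Citrate is a less likely culprit.
2. Make up 0.05% CPC from the pure compound. This is the essential sample, because it answers your original question. Assay it beside the rinse, CPC with each suspect at its product concentration, and preferably a CPC-free vehicle. Keep pH, mucin and contact time equal.
3. At 30 seconds, remove the surfactant, for example on a size-exclusion spin column. Measure virus recovery and toxicity to the indicator cells for every formulation, since these set the largest reduction you can see.
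4. Express each result as log10(control titer / treated titer), putting controls through the same processing. A drop with benzoate larger than replicate variation indicates antagonism. Two plaque-free samples settle nothing, so retest them diluted or with briefer contact.
5. Compare the reassembled mixture with the retail rinse. If they still differ, investigate other interactions and the actual CPC concentration.

**If you cannot retest:** Record the value under the product's name, note that it probably underestimates CPC alone, and recommend a direct comparison.

**Cautions:** The effect rests on limited in vitro work with a single virus strain, and its mechanism is less secure still. Benzoate will not explain every weak rinse, and no fixed adjustment can replace step 2.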